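Where does a signal go when the model has no place for it? I've been reading about MRI measurements of brain blood flow, which track labelled water. Some enters cerebrospinal fluid, but the standard regression declares that fluid silent. Its signal is booked mostly to adjacent grey matter, whose blood flow comes out too high.

What I take from this is that an untested constraint moves its error into whichever number is being estimated.

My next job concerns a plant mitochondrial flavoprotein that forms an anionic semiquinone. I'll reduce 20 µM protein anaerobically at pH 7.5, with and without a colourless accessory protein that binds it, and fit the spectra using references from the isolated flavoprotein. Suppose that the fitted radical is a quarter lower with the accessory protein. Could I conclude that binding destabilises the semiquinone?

My constraint is that binding is optically silent, like the fluid, and my grey matter is the radical concentration. Being colourless doesn't stop a protein from changing a flavin's spectrum. The direction needn't match the MRI case, since missing absorbance would push my estimate down. I could be calling a fainter radical a scarcer one.

In an electron transfer flavoprotein, partner binding can lower semiquinone absorbance while the yield actually rises. The reason is unsettled, and for my protein this is only a suspicion, but I couldn't claim destabilisation yet.

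I'll preform the radical with dithionite, add the accessory protein without more reductant, and compare with the summed spectra after correcting for dilution. A drop with no loss of electron paramagnetic resonance (EPR) signal would point to an optical effect. Then I'll freeze matched endpoints with and without the accessory protein, and claim less radical only if calibrated, nonsaturating EPR finds less.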